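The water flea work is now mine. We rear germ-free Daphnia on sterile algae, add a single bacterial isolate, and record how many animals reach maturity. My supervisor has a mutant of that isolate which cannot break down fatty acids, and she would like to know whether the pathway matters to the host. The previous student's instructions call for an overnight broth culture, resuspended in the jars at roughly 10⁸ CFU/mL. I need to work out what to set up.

Ordinarily I would compare the strains at that density, but the inoculum itself could nourish the animals and conceal the defect, however carefully I measure. I will therefore also test washed mutant and parent cells at about 10³ CFU/mL, or the lowest dose at which the parent works, so that they must grow on the diet. I will plate water and animals to confirm equal proliferation and colonisation. Fewer mature animals at only the low dose, with normal counts, would indicate a masked contribution. The evidence comes from mosquitoes, so Daphnia may differ.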